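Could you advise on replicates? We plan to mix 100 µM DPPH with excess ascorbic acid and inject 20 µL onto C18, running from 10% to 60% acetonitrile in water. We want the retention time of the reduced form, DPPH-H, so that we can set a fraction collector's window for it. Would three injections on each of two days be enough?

You are sending a reactive compound through a separation, and a measuring procedure can generate the very species it reports. In sequencing DNA repair fragments, for instance, misplaced priming probably yields shortened reads that pass for real cuts. For DPPH, water-rich gradients convert radical to DPPH-H and can erase the radical peak even at 1 mM. Anyone measuring inhibition must therefore inject DPPH alone at rising concentrations and work where the ratio of the two forms has levelled off, starting around 2.5 mM.

That error needs an answer based on amounts, however, and yours is a retention time. Your excess ascorbate makes DPPH-H in the vial, and converting any leftover trace of radical won't move that peak.

Keep 100 µM and run your six injections, with fresh eluent each day. Follow 330 nm, and set the window from the earliest peak start to the latest peak end, with a small margin.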